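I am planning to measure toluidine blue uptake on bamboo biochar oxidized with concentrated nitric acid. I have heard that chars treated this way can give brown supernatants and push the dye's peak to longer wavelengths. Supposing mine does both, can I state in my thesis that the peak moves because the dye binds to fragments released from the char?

No, offer binding as one candidate alongside leached ions and pH drift. You can call surface breakdown the likely source of the brown. State outright that a shifted band of unchanged height inflates apparent uptake, and that blanking removes only background.

To test your bamboo, shake it in dye-free assay buffer, centrifuge, check pH, and add known dye to one portion. Subtract the undyed portion's spectrum from that mixture's and your supernatant's. Publish percentages only if both match buffered dye in all measurable band positions and shapes, and the addition reads correctly.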